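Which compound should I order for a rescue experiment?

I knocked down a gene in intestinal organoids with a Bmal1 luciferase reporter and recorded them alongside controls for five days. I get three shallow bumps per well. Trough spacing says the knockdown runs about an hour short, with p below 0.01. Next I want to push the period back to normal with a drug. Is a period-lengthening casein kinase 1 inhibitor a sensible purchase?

Before ordering, confirm that the period is really short. In rhythms that weak, changes in bump shape can make troughs show significant shortening while another marker shows significant lengthening. Reanalyze the same wells and time window using peaks, troughs, ascending mean-crossings, descending mean-crossings and a damped cosine fit. Test knockdown against control for each without pooling them, and multiply the p-values by five. If all point toward shortening, a lengthening drug makes sense. If significant results conflict, you have no established direction to rescue, so try longer recordings or another clock reporter first.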